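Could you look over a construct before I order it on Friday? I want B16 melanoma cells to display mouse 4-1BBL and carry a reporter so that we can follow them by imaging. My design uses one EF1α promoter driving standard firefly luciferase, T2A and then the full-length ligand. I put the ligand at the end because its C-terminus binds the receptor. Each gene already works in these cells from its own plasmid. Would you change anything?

Order it as designed. Placing a type II ligand after 2A is a concern when the protein ahead of it is secreted, because surface display can then collapse even though secretion looks healthy. Standard firefly luciferase stays inside the cell and has no signal peptide, so nothing directs the ribosome to the translocon before it reaches your ligand. Keeping the receptor-binding end native is therefore sensible.

Remove the luciferase stop codon, keep everything in frame, and retain the ligand's signal anchor and stop codon. Then run your usual luminescence assay and surface stain.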